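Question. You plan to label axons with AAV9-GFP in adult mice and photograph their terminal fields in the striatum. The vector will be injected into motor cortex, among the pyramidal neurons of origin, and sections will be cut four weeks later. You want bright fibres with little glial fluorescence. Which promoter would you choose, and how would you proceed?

Model answer. Selecting a promoter for a broad class of cells raises the possibility that some subtypes won't use it, and so will vanish from the map. With systemic AAV9, hSyn1 can miss tyrosine hydroxylase and CGRP axons in inguinal fat, for unknown reasons. Reports are mixed, so work in that tissue calls for a coverage check, with EF1α as the first choice.

That failure requires target neurons in which the vector expresses poorly. These axons belong to directly injected cortical pyramidal neurons, where strong hSyn1 expression is long established.

Use AAV9-hSyn1-GFP in the ordinary way. Inject a small volume slowly into motor cortex, wait the four weeks, confirm the injection site, and image the striatum. The promoter should give bright axons while leaving glia largely dark.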